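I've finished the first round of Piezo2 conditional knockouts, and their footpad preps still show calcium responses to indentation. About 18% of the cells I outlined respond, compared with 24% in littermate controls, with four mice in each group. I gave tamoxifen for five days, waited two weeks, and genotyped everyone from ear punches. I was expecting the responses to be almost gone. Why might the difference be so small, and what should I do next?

My best bet is incomplete deletion. Ear punches confirm the genotype, but not that both alleles recombined in your imaged cells. Cre-dependent GCaMP doesn't prove it either, because reporters often recombine more easily. Piezo2 protein may also outlast a two-week wait.

Next likeliest is that many responses never needed Piezo2. Keratinocytes use Piezo1, hard indentation recruits nociceptors or damages cells, and movement can mimic a response. With four mice per group, 18% versus 24% could also be no difference at all.

Start with your existing movies. Register them, discard signals that simply track the probe, and compare amplitude and threshold per mouse, blind to genotype. Losing only the gentlest responses would suggest the knockout worked.

The deciding test is BaseScope against the floxed exons, or qPCR within them on sorted cells. Use DRG if you're imaging afferents and footpad if Merkel cells. Probes elsewhere in the transcript can stay positive after deletion.

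If intact transcript remains, try fresh tamoxifen at 75 to 100 mg/kg for five days, repeat the course as your protocol allows, and wait four weeks. Failing that, use one null and one floxed allele, so only one must recombine. If the transcript is gone, wait longer and use graded, gentle indentations before concluding that the responses are independent of Piezo2.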